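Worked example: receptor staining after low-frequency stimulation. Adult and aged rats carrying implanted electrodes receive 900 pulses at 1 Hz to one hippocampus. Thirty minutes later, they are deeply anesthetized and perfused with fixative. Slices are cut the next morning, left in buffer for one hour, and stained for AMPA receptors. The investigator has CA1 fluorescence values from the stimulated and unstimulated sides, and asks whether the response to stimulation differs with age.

The interval after slicing matters when long-term depression is induced in living slices. There, the response to 1 Hz stimulation takes hours to develop fully, and longer in aged tissue, so an early comparison can understate aged capacity. In this example, stimulation took place in the animal, and the tissue was fixed before cutting. The hour in buffer cannot influence induction, and the standard analysis applies. Divide stimulated-side fluorescence by unstimulated-side fluorescence, average the ratios within each rat, and compare the two age groups, treating animals as the independent units.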